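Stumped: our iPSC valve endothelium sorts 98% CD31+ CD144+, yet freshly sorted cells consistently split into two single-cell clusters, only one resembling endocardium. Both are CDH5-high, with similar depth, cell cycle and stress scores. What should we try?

My best bet is two real endothelial identities, endocardial and vascular, since CD31 and CD144 capture both. First check that the split doesn't follow line or batch, then compare LEPR, NFATC1, GATA4 and GATA5 with vascular (CLDN5), arterial (GJA5, CXCR4) and venous (NR2F2, APLNR) markers.

If that fits, sort live CD144+ cells into LEPR+ CLDN5− (endocardial, including valve) and CLDN5+ (vascular), using antibodies against extracellular epitopes. Avoid sorting on NPR3, which misses valve endothelium. This gate isn't widely validated, so check both fractions by qPCR.

If the vascular cluster lacks GATA4, retune early Wnt, BMP4 and activin for cardiac mesoderm, then test lower VEGF with BMP10 around 10 ng/mL. If the second cluster retains cardiac factors, it may be less mature or entering EndMT, which can begin while CDH5 is high. A later harvest tests the former. SNAI1/2 and TAGLN suggest the latter, so try SB431542 at 5–10 µM, although these could be the valve-competent cells you want.

Failing that, sort on another surface marker distinguishing the clusters and compare their EndMT responses to BMP2/TGFβ2.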